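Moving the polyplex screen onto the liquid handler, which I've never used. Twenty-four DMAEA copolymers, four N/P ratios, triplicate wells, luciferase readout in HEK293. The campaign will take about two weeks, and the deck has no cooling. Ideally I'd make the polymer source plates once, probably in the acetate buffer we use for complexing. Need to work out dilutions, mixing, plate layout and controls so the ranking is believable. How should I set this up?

Don't keep acetate source plates for two weeks. DMAEA units hydrolyse in water, fastest at first, so the ranking could partly reflect stock age. Going from neutral to pH 5 slows this only about tenfold, far less than the drop in hydroxide suggests, so a few percent can go within days on the deck. Instead, dispense single-use plates once from a dry volatile solvent, dry under vacuum, and store sealed with desiccant at −20 °C. Redissolve one per run at a fixed time before use, having checked that every polymer dissolves. Check the pH too, since the amines can overwhelm dilute acetate.

Dilute by each copolymer's amine content to give N/P 5, 10, 20 and 40. Add 10 µL polymer to 10 µL DNA (100 to 200 ng per well), mix ten times with fresh tips, wait 20 minutes, and transfer to cells, staggering additions to match waiting times. Rehearse with dye first to check volumes and mixing.

Your 288 wells fit on six 96-well plates using only the inner 60, leaving 12 controls each. Randomise positions and put replicates on different plates. Include cells alone, DNA alone, PEI and one reference DMAEA copolymer on every plate.

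Read luciferase and viability at 24 or 48 hours, normalise to each plate's PEI, and repeat the leaders on another day from freshly dissolved solid.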